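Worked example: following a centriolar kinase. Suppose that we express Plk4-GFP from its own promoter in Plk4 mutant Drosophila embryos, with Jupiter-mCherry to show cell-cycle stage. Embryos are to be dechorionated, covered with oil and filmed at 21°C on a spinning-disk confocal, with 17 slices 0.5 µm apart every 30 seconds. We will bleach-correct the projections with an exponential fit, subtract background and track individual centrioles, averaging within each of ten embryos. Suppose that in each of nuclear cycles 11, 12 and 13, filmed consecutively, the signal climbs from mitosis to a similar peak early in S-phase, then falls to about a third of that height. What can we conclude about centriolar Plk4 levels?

My first thought is that Plk4 is scarce, so bleaching could masquerade as departure. Exponential correction suits a steady pool fading smoothly, whereas this pool changes. To explain the fall, though, bleaching would have to remove two thirds of the signal within each cycle, beyond what was corrected. Compounded over three cycles, that would leave only a few percent. Fresh protein could replenish it, but that would itself require recruitment timed to the cycle. With constant illumination and a shared cytoplasmic pool, repeated recovery to similar peaks makes bleaching an unlikely main cause, and a smooth correction cannot create those repeated rises.

I also ask whether the spots stay in view, as projection assumes. At these stages centrosomes lie close to the embryo surface, and the stack spans 8 µm. Occasional escapes should end individual tracks, and are unlikely to produce the same threefold fall across ten embryos.

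I would conclude that centriolar Plk4-GFP levels oscillate in cycles 11–13, rising from mitosis, peaking early in S-phase and falling to roughly a third of the peak. This reasonably reports Plk4 abundance at centrioles, although it does not measure kinase activity or distinguish dissociation from degradation.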